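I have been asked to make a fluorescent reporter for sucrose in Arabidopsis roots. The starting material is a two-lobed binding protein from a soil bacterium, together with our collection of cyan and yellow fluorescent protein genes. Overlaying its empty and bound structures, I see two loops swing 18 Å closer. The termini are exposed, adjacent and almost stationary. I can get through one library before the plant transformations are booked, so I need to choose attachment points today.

Ordinarily I would put both fluorescent proteins in the moving loops, but two inserted barrels could spoil folding or block the very closure I want to see. The quiet termini may still work, probably because FRET senses fluorophore rotation too. I will leave the binder intact, fuse the donor and acceptor to its ends, and try every pairing of native and circularly permuted forms. I will keep clones whose emission peaks reproducibly shift in opposite directions in intensity with sucrose. Support for this choice is thin, so loops remain my fallback if the spectra show nothing.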